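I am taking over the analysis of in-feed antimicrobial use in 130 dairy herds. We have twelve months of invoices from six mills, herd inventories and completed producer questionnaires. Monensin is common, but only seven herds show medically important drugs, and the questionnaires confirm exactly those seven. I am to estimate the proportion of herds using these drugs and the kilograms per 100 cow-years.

An invoice comes into being when a mill sells something, and a questionnaire answer when a producer remembers something and considers it relevant. A bag of premix bought from the veterinarian for coughing calves may generate neither. My seven could therefore be only about half the users, although that fraction rests on little evidence and is no multiplier.

What I lack is the clinics' paperwork. I need sales and prescriptions from all attending practices, with handwritten and still-valid older prescriptions included. I will classify each prescription as mill-filled, clinic-filled or unfilled, look for deliveries without prescriptions, and question producers again about outbreak treatments. The numerator is every herd with a purchase or reported use.

For amounts, feed in kilograms times concentration in mg/kg, divided by 1000, gives grams. Where feed quantity is absent, I will multiply animals, actual treatment days and daily intake. After prorating to our year, I will convert to kilograms, divide by cow-years and multiply by 100. Monensin stays separate because it would swamp the discrepancy.

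If the practices decline, I will report at least 7 of 130 and explain which supply route went unchecked.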